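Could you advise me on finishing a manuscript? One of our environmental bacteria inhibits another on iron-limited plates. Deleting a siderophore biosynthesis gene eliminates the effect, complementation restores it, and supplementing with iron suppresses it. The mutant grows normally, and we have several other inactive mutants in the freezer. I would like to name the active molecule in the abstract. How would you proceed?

The usual move is to credit the siderophore, but any inhibitor dependent on its pathway would also vanish with deletion or iron. How often that happens is unknown, so check directly.

Purify the siderophore, confirm its purity, and test a range covering your producer's level under the original assay conditions. Include solvent alone and the iron-saturated form. Then search your frozen mutants and other low-iron media for siderophore production without antagonism, keeping the assay agar constant. Put its name in the abstract only if realistic amounts recreate the inhibition and activity co-purifies with it.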